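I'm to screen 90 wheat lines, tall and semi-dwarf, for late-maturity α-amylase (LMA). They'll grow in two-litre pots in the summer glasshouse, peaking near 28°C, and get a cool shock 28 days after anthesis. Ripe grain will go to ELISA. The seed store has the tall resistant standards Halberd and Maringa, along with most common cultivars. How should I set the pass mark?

Whichever lines I pick will define zero, on the strength of the word "resistant". But a disabled response is often only weakened, and a hard enough push brings it out. I remember that a crippled biotin-making enzyme, if overproduced, can still keep E. coli growing.

My push is the shock, and tall wheats earned their labels without one. The mechanism needn't be the same, but if Halberd and Maringa rise, my pass mark rises too, and susceptible lines get through.

Indeed, standards with their resistance, from LMA-1 on chromosome 7B, can turn positive after a summer shock. Warmth alone suppresses LMA in semi-dwarfs, yet warmth followed by chilling can amplify it and reorder lines. Labs differ on this, so I need to see what happens here.

I'll use Hartog and Janz, which normally stay low after shock, and grow replicates of every control, shocked and unshocked. In each run, those two must stay near their unshocked values while shocked susceptible controls read clearly higher, or I repeat it. My provisional cutoff will be their shocked mean log optical density plus three standard deviations. Halberd and Maringa stay out of that calculation.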